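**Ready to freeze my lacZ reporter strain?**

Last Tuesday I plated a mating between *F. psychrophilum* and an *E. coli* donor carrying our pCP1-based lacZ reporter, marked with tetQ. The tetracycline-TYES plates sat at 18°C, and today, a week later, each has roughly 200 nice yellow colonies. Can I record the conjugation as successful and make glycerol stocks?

Not yet. Tetracycline-TYES can give hundreds of recipient colonies by days 6–7 even with a donor lacking plasmid, so your count is no evidence of transfer. Restreak some beside the parent and extract plasmid, but be ready for all to be negative.

The better fix is swapping the tetQ coding sequence for aac(6′)-aph(2″) and selecting with 10 µg/mL gentamicin. Include a matched plasmid-free mating, since strains may differ. You should see real transconjugants in 3–4 days and nothing on that control. Freeze only clones that yield the plasmid.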